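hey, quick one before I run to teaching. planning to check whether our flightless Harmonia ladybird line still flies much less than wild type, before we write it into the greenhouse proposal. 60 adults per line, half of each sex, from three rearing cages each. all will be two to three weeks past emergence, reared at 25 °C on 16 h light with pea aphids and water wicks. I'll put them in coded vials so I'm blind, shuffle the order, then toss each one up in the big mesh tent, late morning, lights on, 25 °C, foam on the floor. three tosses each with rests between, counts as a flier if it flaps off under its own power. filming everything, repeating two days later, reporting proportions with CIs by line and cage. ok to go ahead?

A toss test relies on a capable insect opening its wings and flying when it loses its footing, so let's check that these beetles should oblige. Ladybirds can tuck in their legs and play dead when handled, which would make some good fliers look flightless. But wild-type Harmonia generally takes flight readily, and three tosses with rests, repeated on another day, give each beetle several chances. The wild-type group also shows us directly whether the conditions bring out flight.

Next we should ask whether they will be physically ready. Newly emerged adults have soft cuticle and immature flight muscles, while cold or dormant ones are reluctant to fly. Yours will be two to three weeks old, fed on aphids, reared under long days and tested warm in the light, so those concerns don't hold. Egg-laden females may be somewhat less willing, but the sexes are balanced in both lines.

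The flightless line could mislead us in the other direction. Selected flightless Harmonia can have normal-looking wings and may open them while falling, so scoring wing opening would overcount fliers. Your criterion requires them to move off under their own power, and the film lets us separate that from a fluttering drop. The foam limits injuries that might spoil later attempts, and the large tent leaves room to see a real departure.

Finally, tossing measures ability to fly when provoked, which isn't the same as spontaneous dispersal from a crop. That would matter if we were estimating greenhouse retention, but your question is whether the line still flies much less than wild type. Sixty per line should show a large difference clearly, and reporting by cage would reveal whether flight has returned in just one.

Go ahead as planned. I am fairly confident that the risk of a misleading comparison is low, because the beetles should be fit to fly and your scoring captures the ability this line is supposed to have lost.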